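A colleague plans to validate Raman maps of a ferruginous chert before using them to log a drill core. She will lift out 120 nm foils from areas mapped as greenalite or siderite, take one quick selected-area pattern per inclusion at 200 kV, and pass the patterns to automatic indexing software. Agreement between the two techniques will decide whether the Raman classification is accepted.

The agreement score could penalize a correct map or endorse a wrong one, because the software may treat quartz and double-diffraction spots as inclusion reflections.

A practical alternative is to leave the beam on until the quartz spots fade and submit that pattern. Enclosed greenalite and siderite reportedly go on diffracting after quartz stops interfering in at least one chert, though this approach has not been shown to beat low-dose work.

She should finish the Raman mapping and any quartz measurements, then follow a spare grain of each mineral through timed patterns at fixed tilt and flux. If its own known reflections survive unchanged as quartz becomes diffuse, and no new spacings appear, that dose guides the rest. If not, she should use low-dose nanobeam diffraction on grains extending through the foil.

A greenalite match should require the 7.2 Å basal repeat and approximately 23 Å superlattice, with X-ray spectroscopy on grains spanning a foil near 70 nm thick.

I recommend proceeding once the exposure trial is added, with agreement scored only on patterns free of quartz spots.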